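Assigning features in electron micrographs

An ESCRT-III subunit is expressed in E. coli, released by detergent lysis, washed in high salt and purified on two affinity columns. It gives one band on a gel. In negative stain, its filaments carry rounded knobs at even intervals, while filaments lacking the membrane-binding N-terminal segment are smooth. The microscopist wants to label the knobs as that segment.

First extract both preparations and a buffer blank with chloroform and methanol, and look for bacterial phospholipids and residual detergent by mass spectrometry. Membrane-binding proteins can apparently keep host lipid throughout such a purification. That lipid would repeat wherever its binding site repeats and vanish when the site is deleted, so neither observation identifies the knobs. Evidence for this carryover is indirect, which makes your own assay essential. Favor protein if a sensitive test is negative and the knobs have a constant size that fits the segment.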